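A microscopist would naturally assume that a drug linking a tagged protein to a membrane anchor will relocate it within minutes. DAAM1 barely budges, probably because it clings to actin. Briefly dismantling the filaments lets it move and reveals its effect at the membrane.

Likewise, a correctly addressed chloroplast protein can stop short of the organelle's internal membranes when leaf cells are kept dark, probably for want of a light-driven proton gradient. In each case, the cell's condition decides whether a well-made protein arrives.

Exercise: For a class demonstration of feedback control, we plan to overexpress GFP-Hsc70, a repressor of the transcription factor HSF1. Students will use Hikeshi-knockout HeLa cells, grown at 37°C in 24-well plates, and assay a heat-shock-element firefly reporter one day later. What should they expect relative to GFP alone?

Solution: Ask whether these cells can bring the repressor to its target, since otherwise its activity will be hidden. Losing Hikeshi, Hsc70's nuclear import carrier, interrupts delivery as actin binding and darkness do above. The added chaperone remains mainly cytoplasmic, while HSF1 is mainly nuclear.

Analogy alone predicts little repression. The particular fact about this system is that luminescence goes up, which students could mistake for positive feedback. Light depends on luciferase's lifetime as well as its synthesis, and cytoplasmic Hsc70 may lengthen that lifetime, although this is unproven.

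Because overexpression does not overcome the import defect, give the class a second construct carrying a classical nuclear localization signal. Have students image and titrate both. They should find that the nuclear version lowers the light with increasing dose, and should confirm repression by measuring HSPA1A mRNA.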